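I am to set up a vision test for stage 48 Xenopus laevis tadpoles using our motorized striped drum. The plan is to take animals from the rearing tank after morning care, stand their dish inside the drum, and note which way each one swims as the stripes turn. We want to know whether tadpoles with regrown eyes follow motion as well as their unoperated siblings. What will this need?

Above all, it needs swimmers, and morning care includes a meal. Practical experience with triangles rotating on a monitor is that full tadpoles at this stage often move too little to be given a direction. A day without food works for that display in animals reared at 16 °C. My drum is a different stimulus, so a 24-hour fast is my starting point, with its benefit and safety here unproven.

I'll divide one clutch between just-fed and fasted groups and run several dishes of each, in clean medium at the same hour. I'll tally how many swim, and separately how many of those go with the stripes. If the fast leaves healthy, scorable animals and feeding doesn't, everyone gets the fast. If fed animals do just as well, meals can stay.

Either way, regrown-eye, unoperated and blind control groups will share one schedule, and I won't call a still animal blind. Should we go on to shock training against red light, where hungry tadpoles fail to learn, I'll feed just beforehand and leave food in the arenas.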